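Dear student,

How much of a count belongs to the thing we name it after? Coral ecologists count fertilised eggs in sperm-permeable containers to estimate mating between colonies. Yet a low count can consist entirely of self-fertilisation, even when sealed controls show none, possibly because selfing starts late or varies among colonies. Genotyping the larvae reveals their parentage.

Water microbiologists count mycobacteria as the colonies that grow after a disinfectant treatment. In stagnant water, so many other bacteria survive that they can dominate the plate. Each count must be scaled by the share of colonies actually identified as mycobacteria.

In both cases, a sensible precaution leaves an unwanted contributor in the total. Now to your project.

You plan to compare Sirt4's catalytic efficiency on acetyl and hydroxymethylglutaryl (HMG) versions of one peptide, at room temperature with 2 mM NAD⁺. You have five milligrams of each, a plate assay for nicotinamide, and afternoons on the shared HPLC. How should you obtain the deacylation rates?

The convenient plate assay counts nicotinamide whatever its origin. Molecules released during deacylation are your outcrossed larvae, or your true mycobacteria. The intruders come from NAD⁺ hydrolysis, which HMG peptide stimulates while keeping its modification. A no-peptide blank would reassure you as falsely as the sealed coral control, though here we know why: it omits the trigger.

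No analogy supplies the size. On limited evidence, about 40% of the nicotinamide represents product with HMG, and essentially all with acetyl. You would therefore exaggerate HMG's relative efficiency roughly 2.5-fold, good substrate though it is.

Use the plates, but calibrate each peptide separately. Quench starting and final aliquots with an equal volume of 0.5% trifluoroacetic acid, and quantify both peptide forms by HPLC against standards. Divide product formed by blank-corrected nicotinamide over the same interval. Acetyl should come out near one. Once you have checked that each fraction holds across times and concentrations, multiply the corresponding kcat and kcat/KM by it.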